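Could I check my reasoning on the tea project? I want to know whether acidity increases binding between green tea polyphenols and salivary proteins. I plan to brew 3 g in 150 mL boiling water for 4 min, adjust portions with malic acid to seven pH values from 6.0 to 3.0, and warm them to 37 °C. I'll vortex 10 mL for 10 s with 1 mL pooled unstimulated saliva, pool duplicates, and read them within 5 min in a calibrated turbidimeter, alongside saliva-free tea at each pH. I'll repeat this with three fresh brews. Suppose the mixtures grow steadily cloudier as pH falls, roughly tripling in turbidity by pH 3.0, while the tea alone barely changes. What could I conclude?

My first thought is that the tea blanks rule out tea clouding by itself, but leave open whether acid clouds saliva by itself. Some salivary proteins do aggregate as they lose charge, so I need to estimate how much they could contribute. To explain a tripling, they would have to add twice the entire turbidity of the pH 6 mixture. Yet the saliva is diluted elevenfold, to roughly 0.1 to 0.2 mg/mL protein, and much of that, including the proline-rich proteins, stays soluble in acid. Meanwhile, this strong brew should supply roughly 1 to 3 mg/mL polyphenols, enough to give a substantial haze even at pH 6. I would therefore expect acid alone to make a minority contribution. Saliva in water adjusted with malic acid to the same final pH values would check that cheaply.

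Next I ask what the turbidimeter sees. It responds to the number and size of particles, so soluble complexes are nearly invisible. Lowering the pH reduces the negative charge on mucins and acidic proteins, letting those already coated with polyphenols clump together. Because scattering depends steeply on particle size, this could account for much of the rise without each protein carrying more polyphenol. That still reflects an interaction between tea and saliva, but it limits what I could say about binding strength.

I would conclude that acidity promotes the formation of insoluble aggregates between green tea and saliva, most likely polyphenol–protein complexes. I would report the blank-corrected turbidity as increased aggregation, without translating it into three times as much binding or a higher affinity. To claim that more polyphenol is bound, I would also measure free catechins after ultrafiltration, with matched tea blanks and a more dilute brew so that the depletion is detectable.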